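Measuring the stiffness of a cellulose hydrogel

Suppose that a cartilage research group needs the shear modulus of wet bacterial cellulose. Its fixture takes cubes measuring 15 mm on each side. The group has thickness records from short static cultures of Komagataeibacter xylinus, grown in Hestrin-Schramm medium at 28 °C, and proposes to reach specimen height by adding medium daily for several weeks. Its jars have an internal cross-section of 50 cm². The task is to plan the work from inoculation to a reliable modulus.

The modulus is meaningful only if each cube is one bonded solid, and that is decided during culture. Daily additions as shallow as 1 mm can flood a floating pellicle, so that separate sheets form in succession. Shearing such a stack largely measures slip between sheets.

1. Mount woven stainless steel mesh rigidly and horizontally in each jar. Use openings of about 1 mm, which let cellulose grow in yet release it with little waste. Openings near 0.2 mm provide no hold, and 2 mm openings retain more material on peeling. The evidence for this choice is limited, so confirm attachment early.
2. Fill to the mesh with inoculated medium, so that the first pellicle develops embedded in it.
3. After it forms, deliver 5 mL from above each day (0.1 mL per cm²), without moving the mesh. Allow around four weeks to provide a trimming margin.
4. Peel, wash and section vertically. Accept bonded laminations, and reject pieces whose layers slip.

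Then test the cubes wet, and take the initial slope of shear stress against shear strain. Report the loading rate, layer orientation and culture method alongside the modulus.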